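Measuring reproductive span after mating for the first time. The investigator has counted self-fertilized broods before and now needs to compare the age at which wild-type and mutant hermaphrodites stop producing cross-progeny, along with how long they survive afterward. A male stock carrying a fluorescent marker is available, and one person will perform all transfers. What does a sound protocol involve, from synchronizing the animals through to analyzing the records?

Follow individually housed, mated hermaphrodites from L4 until death. Grow both strains well fed at 20°C for three generations, synchronize by a four-hour egg lay, and pick late L4s as day 0, staggering the lays if the mutant develops slowly. Mate with three young marked males per hermaphrodite for 24 hours, then remove the males, since prolonged exposure shortens life. The marker should be integrated and homozygous so all cross-progeny fluoresce.

Even after brief mating, about half can bag, because reproduction continues as egg laying deteriorates. With failed matings and other losses, only a quarter may give complete records. Rates vary between labs, so pilot both genotypes until death.

For about 45 complete records per genotype overall, single about 60 mothers of each per replicate onto coded, seeded 35 mm plates without FUdR. Transfer daily, keeping each vacated plate for two days before scoring fluorescent progeny. Unlike brood counts, presence or absence is enough, which keeps the work manageable. Exclude and report mothers that never produce marked offspring, and flag any reverting to unmarked ones, which suggests that male sperm ran out.

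After three consecutive progeny-free days, transfer twice weekly, still checking for late larvae and testing daily for response to touch. Record each mother's last cross-progeny day, death date and any bagging, rupture or loss.

Compare reproductive spans with Kaplan-Meier curves and log-rank tests, censoring animals lost or dead while still reproducing. Report bagging and rupture by genotype and reanalyze counting them as endpoints, since censoring can bias the comparison. Analyze post-reproductive survival only in mothers that finished reproducing, and show total lifespan alongside it. Run three independent, staggered replicates and stratify by replicate.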